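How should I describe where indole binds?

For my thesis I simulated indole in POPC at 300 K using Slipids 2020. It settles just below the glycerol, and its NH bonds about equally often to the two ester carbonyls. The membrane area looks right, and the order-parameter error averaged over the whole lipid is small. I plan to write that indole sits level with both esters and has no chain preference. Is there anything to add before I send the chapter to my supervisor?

Find out whether the lipid model created that symmetry. The sn-1 ester is expected to be the more buried one, but the 2020 refit places the pair side by side. Your checks would miss this because area hardly changes, while better headgroup order offsets worse sn-1 order in the average.

Set up matching indole-free runs with the original and 2020 parameters. Extract each ester's mean distance from the membrane center and form |z(sn-2)| − |z(sn-1)|. Look for a positive value larger than the uncertainty from time blocks.

Also work out S = ⟨3cos²θ − 1⟩/2 from each C–H bond's angle θ to the normal, keeping the hydrogens separate. Average the absolute NMR deviations chain by chain. Expect the update to be several times worse on sn-1, with artificial gaps above 0.02 between hydrogens sharing C2 or C3.

Then rerun indole with the original, accepting its weaker glycerol description. The ester offset comes from structural arguments, and indole may or may not respond to it. Claim no preference only if both versions agree.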